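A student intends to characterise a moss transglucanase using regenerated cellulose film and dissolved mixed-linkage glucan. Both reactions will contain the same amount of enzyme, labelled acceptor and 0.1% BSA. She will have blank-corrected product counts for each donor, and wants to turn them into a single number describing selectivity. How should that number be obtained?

Measure both donors at 3% BSA as well as 0.1%. Each count equals enzyme amount multiplied by yield per unit enzyme at that BSA level. Dividing film counts by glucan counts cancels the amount, but leaves any unequal response to BSA. Low BSA can selectively depress activity on insoluble cellulose, though this is untested for her enzyme.

If film activity rises, she should titrate BSA on both donors and try the lowest near-maximal level. Otherwise, she should keep 0.1%. She then reports the film-to-glucan ratio together with its BSA concentration.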